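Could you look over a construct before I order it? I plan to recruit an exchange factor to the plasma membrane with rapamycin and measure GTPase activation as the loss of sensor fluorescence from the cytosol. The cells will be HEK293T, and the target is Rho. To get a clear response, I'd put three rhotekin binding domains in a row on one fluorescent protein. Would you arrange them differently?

Your arrangement is right. Consecutive domains cause trouble with the WASp CRIB sensor for Cdc42, where two copies sit on the membrane before stimulation in HeLa cells expressing a recruitable activator. Yours uses rhotekin, and that Rho sensor relocates reversibly with three copies in HEK293T cells, so it needs no redesign.

Image before and after recruitment, with a membrane marker to rule out shape changes, and calculate 100 × (1 − after/before) from background-subtracted cytosolic intensities. Go ahead and order the three-copy construct as drawn.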